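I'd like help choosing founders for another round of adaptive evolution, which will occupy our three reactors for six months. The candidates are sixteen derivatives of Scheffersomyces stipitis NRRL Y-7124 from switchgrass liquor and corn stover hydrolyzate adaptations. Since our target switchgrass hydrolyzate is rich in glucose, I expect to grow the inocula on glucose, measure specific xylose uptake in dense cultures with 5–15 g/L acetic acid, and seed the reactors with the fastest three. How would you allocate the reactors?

Widen the screen before committing them. In dense xylose cultures with acetic acid, some improved Y-7124 derivatives show their advantage only after growth on xylose, so your plan could exclude about half of the worthwhile founders. Your glucose-rich target doesn't justify that loss. Glucose-grown rank is a poor guide to that hydrolyzate, where even the last-placed strain can make the most ethanol per liter per hour.

Give each candidate and the parent two defined-medium precultures, with 150 g/L glucose in one and 150 g/L xylose in the other, for 96 h at 25°C and pH 6. Log the final sugar and ethanol. Transfer cells at an A620 of 50 to defined medium at pH 6.0 with 75 g/L xylose and 5, 10 or 15 g/L acetic acid. For each preculture separately, order the candidates by their mean specific uptake across acid levels relative to the parent.

Then compare the front-runners from both orders in your target hydrolyzate, on volumetric as well as specific rates, and give the reactors to the best three.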